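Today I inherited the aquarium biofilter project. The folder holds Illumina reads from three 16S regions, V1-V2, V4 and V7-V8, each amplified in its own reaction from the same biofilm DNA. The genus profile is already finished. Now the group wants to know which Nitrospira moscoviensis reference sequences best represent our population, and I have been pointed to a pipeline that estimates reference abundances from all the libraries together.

I should run four reconstructions, one per region and one joint, and compare how tightly each resolves this species.

My instinct says that three regions must leave fewer candidates than one. That would hold if the pipeline intersected lists, but it fits counts, expecting equal contributions wherever a reference amplifies. If our Nitrospira is overrepresented in V4, the fit can improve by adding relatives predicted to amplify only there. Read errors can also lend support to close neighbors. I expect an overall gain, with a sizable minority of species losing out. How many is poorly established, and only the comparison will tell me about mine.

First I'll prepare the database for our primers and read length, tolerating two mismatches in each primer. I'll filter out reads under 0.01% of their regional total, then exclude references with perfect primer matches but no reads in that region. I need to watch for a thin library, since it could remove something rare but real.

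All four runs will cover the whole community and share their settings. From each, I'll pull every group of indistinguishable references labeled N. moscoviensis, including small ones, because errors or differing gene copies can scatter an organism. Each member gets an equal part of its group's frequency. Dividing those parts by the species total gives p, and exp(−Σ p ln p) gives the ambiguity. Four equally weighted references would score four.

The lowest-scoring run supplies my working list, and all four scores go in the write-up. If the joint run is beaten, I'll inspect the regional counts for imbalance and look for newcomers that amplify in just one region.

Choosing the narrowest run hasn't been validated, so I'll see whether the other regions' reads support its candidates. A full-length Sanger sequence would help if we ever obtain an isolate. If our organism's sequence isn't in the database, none of these runs can name it.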